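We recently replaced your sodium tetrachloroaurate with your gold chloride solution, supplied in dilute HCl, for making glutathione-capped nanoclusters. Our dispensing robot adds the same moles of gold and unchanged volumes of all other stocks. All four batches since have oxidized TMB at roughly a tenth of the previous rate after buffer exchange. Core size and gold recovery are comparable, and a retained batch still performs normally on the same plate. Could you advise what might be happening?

The likeliest cause is a lower pH during synthesis. The solution supplies chloroauric acid plus free HCl, so the same moles of gold bring considerably more acid than the sodium salt did. Glutathione clusters grown in acid are much less active than those grown in base, even at the same core size, possibly because the gold's oxidation state or ligand bonding differs. Buffer exchange would not undo that.

Please compare the pH of the old and new reaction mixtures, then run these side by side:

- Make a reference batch with the sodium salt, if any remains.
- Make one with the new solution, adjusted with NaOH to the old reaction pH before heating. Restored activity would confirm acidity as the cause. If the old pH is unknown, start at about 10.
- Make one with the sodium salt plus NaCl matching the extra chloride, to test the less likely possibility that chloride is responsible.

If adjustment works, have the robot add that base in place of some water. To restore the old pH, expect about one extra NaOH per gold plus one per free HCl, approaching the target gradually and rechecking with each lot. Check that your assay wells stay at their usual acidic pH too, since any carryover would call for more washes.

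The four affected batches will probably need remaking. If chloride is responsible, or you need to resume immediately, returning to the sodium salt is simplest.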